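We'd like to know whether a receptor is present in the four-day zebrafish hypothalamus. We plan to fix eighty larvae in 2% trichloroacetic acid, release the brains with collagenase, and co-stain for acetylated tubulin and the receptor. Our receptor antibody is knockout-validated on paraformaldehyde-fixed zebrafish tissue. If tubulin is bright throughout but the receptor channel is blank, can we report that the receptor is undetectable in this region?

People will ask whether the antibody recognises the fish protein, but your knockout validation answers that.

My concern is that a detector proven on one preparation is being used on another. Preservation alters different targets differently, so one surviving marker cannot vouch for its neighbour.

Here the validation used a cross-linking fixative, whereas trichloroacetic acid (TCA) precipitates proteins. Tubulin tolerates this, but some antigens don't, and yours is untested. A blank channel could lead you to report a fixation loss as biology.

TCA with brief collagenase digestion is a good way to swirl intact brains free in bulk, and they stain well for acetylated tubulin and GFP. Other antibodies need checking first. Fix a few siblings in paraformaldehyde and dissect them by hand. Fix others in 2% TCA, digest in 1 mg/mL collagenase for 10–20 minutes, wash and swirl. Stain both sets together, including a region known to express the receptor. If the signal holds in both, process your eighty in bulk. If it appears only after paraformaldehyde, keep that fixative and dissect.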